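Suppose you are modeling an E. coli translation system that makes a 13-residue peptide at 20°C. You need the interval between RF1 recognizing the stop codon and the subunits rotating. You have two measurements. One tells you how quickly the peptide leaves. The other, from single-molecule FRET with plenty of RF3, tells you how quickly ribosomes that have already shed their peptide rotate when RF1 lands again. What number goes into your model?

Most of us would add the two and write down a few seconds at most. Yet for this peptide you should expect about 15 seconds, and for very short ones about 30. A ribosome terminating for the first time acts as if it must be activated before it can rotate. Your FRET ribosomes had already been through that. Peptide release, at about half a second, cannot cover the gap, and extra RF3 will not close it. Nobody yet knows what physically happens during the wait.

So watch the first termination itself. Begin with peptidyl-tRNA on the ribosome, deliver RF1 with saturating RF3, and film for six minutes at ten frames per second, using dyes that survive about 300 seconds. Leave out recycling factor so that RF1 can return, and sort the first visits from the repeats.

The first visits average 1/ka + 1/k3, the activation time plus the RF3-driven rotation time. The repeats average just 1/k3, about a third of a second. Subtract, and you have the activation time. And mind your thermostat, because at 30°C activation takes under a second.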